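An assay undercounts when its signal needs something beyond the activity being studied.

In cochlear-implant users, the brain's response to a switch from steady to fluctuating pulses usually disappears when the fluctuations are shallow. Nobody knows why, but a second response, which follows their rhythm, can show that they are still encoded.

Young brain organoids can likewise seem unable to activate thyroid hormone if only their medium is sampled, possibly because they keep or degrade the product. Disrupted tissue reveals the activity. In both cases, one missing consequence is mistaken for a missing capacity.

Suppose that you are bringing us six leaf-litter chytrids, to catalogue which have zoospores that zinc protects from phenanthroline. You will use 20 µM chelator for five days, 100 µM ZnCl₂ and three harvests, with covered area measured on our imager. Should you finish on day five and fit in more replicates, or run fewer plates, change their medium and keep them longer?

Area records just one consequence of being alive, which is growth. A protected but arrested spore goes unregistered, like the encoded rhythm or the unreleased hormone, so the shorter run could list responsive isolates as unprotected.

We recommend the longer run, because metal can maintain zoospores that cannot grow until the chelator is gone. You need no second instrument here. Image on day five, exchange every well into 1 mL of plain medium, and verify that spores remain. Return on day nine, use the same settings, and compare each isolate's combined wells with its own identically handled chelator-only wells.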